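Dear student,

Grafting a binding motif onto a small helical protein is meant to produce a binder. The product can be well folded and heat-resistant yet bind poorly, possibly because its helices sit wrongly, so variants must be chosen by affinity.

Feeding precursors to hormone-deficient fly larvae is meant to locate their defect. Cholesterol may buy one moult, probably through leftover enzyme activity, without restoring development, so later stages must be scored. In both, passing the easy test conceals failure at the harder one.

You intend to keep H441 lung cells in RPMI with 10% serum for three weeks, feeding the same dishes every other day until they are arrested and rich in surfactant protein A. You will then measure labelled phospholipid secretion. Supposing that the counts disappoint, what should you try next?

Arrest and surfactant protein are your folding and first moult, and secretion is your harder test. Trusting them, you might blame the assay or wait longer still.

I would suspect age. Unpassaged A549 cells in DMEM secrete most lipid per unit protein near day 7, and lose nearly all phosphatidylglycerol synthesis by day 25. Their seeming late maturity accompanies metabolic decline and death. H441 may differ, but unlike the fly worker, you should look earlier. Compare days 4, 7 and 10 with your original date, labelling each for 48 hours with 0.5 µCi/mL carbon-14 acetate. Check viability in parallel, and select by secreted counts per unit protein.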